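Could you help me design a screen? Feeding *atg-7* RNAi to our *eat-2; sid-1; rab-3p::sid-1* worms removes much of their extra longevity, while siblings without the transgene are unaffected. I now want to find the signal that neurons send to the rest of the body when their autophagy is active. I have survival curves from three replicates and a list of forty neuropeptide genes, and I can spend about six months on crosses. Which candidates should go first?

Ordinarily you would accept the neuronal site and rank peptides by expression, but your curves do not yet establish that site. Transgenes driven by *rab-3* can turn on in the intestine from about adult day 5, allowing gut knockdown for most of the assay. Your nontransgenic siblings cannot expose this, because the transgene is its source. Losing intestinal autophagy can cut a dietary-restricted worm's lifespan by roughly a tenth to a fifth, so you might be screening for a signal that does not exist.

Do the following before starting crosses, giving priority to steps 3 and 5.

1. Image a *rab-3* reporter on adult days 1, 5 and 10, and later if you can. Watch the posterior intestine, using nontransgenic worms of equal age to judge autofluorescence.
2. Feed your actual strain RNAi against *elt-2* (intestine), *bli-3* (hypodermis) and *unc-112* (muscle), beside RNAi-competent and unrescued animals. Silencing can occur without visible reporter signal.
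3. Measure silencing of a fluorescent reporter in both neurons and other tissues of aged adults, since developmental phenotypes can miss a late leak.
4. Include unrescued mutants in all these assays. They can retain some gut silencing, so confirm again that *atg-7* RNAi leaves their lifespan unchanged.
5. Knock down *atg-7* in *eat-2; rde-1* animals rescued with *nhx-2p::rde-1*, verify the intestinal knockdown, and measure lifespan.

If silencing stays neuronal with age, or verified gut knockdown does nothing and the other tissues test clean, begin the screen with peptides from neurons that sense food. If gut knockdown reproduces your effect, neurons may still contribute, but get independent evidence before committing six months. Meanwhile, say that *atg-7* is needed in transgene-expressing cells, possibly including the aging intestine.

The evidence for this leak comes from few strains, and it has not been shown to cause a lifespan effect, so let your own line decide.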